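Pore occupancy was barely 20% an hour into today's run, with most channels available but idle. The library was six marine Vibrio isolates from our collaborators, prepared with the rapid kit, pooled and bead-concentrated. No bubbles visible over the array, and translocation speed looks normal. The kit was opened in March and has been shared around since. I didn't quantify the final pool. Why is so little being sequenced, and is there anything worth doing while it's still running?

Idle, healthy pores mean too little adapted library, most likely from low input or bead loss, followed by tired adapter in the shared kit or inhibitors in the extracts. Keep it running while you do the following:

1. Qubit any leftover pool and the extracts. If the pool was weak but the extracts are fine, remake it with 200 ng per isolate, without overdrying the beads.
2. If the pool holds several hundred nanograms, add adapter from a fresher kit and reload.
3. If extracts are viscous or A260/230 is below about 1.8, bead-clean them before barcoding again, since Vibrio preps can carry salt and polysaccharide. Ask your collaborators about the elution buffer too, as Qiagen EZ1 eluate may inhibit barcoding above about 2 µl. That limit is uncertain, so compare 2 µl topped up with water against a cleaned aliquot.

Pause, wash and reload once the replacement is ready. Check the yield first, though, because 1.5 Gb gives six Vibrio genomes about 50×, which you may reach overnight anyway.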